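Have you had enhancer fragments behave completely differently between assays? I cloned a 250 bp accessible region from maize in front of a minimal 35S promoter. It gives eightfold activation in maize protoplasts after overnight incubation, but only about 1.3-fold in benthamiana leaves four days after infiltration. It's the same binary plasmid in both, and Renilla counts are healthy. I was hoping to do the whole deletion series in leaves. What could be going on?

My best bet is a species difference. Enhancers often behave differently between assays, and benthamiana leaves may lack the factors that bind your maize sequence. I would hold off on the leaf deletion series, because 1.3-fold leaves too little range to resolve partial losses.

These are the causes I would consider, likeliest first.

1. The relevant transcription factor is absent or too diverged. If motifs suggest a candidate, coexpressing the maize factor may restore activation. Test it against the minimal promoter alone too.

2. The baseline is inflated in leaves. A full 35S promoter driving Renilla or the selection marker on the same T-DNA can activate the minimal promoter and mask your enhancer. Agrobacterium can also express luciferase that lacks an intron. Move the strong cassette to a separate T-DNA or use an intron-containing luciferase, respectively.

3. Four days of strong expression is compressing the difference. Healthy Renilla confirms delivery, but not that the response is linear. Try days two and three at OD600 0.1 to 0.2, and dilute the lysate tenfold to check for detector saturation.

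4. The element responds to protoplasting or to the source tissue's state. Digestion induces wound and osmotic responses, and etiolated maize cells differ considerably from green leaves. Matching the light conditions or applying the relevant stress may recover activity.

The quickest discriminator is to transfect maize and benthamiana protoplasts side by side and read both the next morning. Include your construct, the minimal promoter alone and a 35S enhancer positive control, and infiltrate the same set for a leaf time course. Activity only in maize points to host factors, while activity in both protoplast types points to delivery, timing or stress. If the positive control barely activates in leaves, fix the baseline first.

Unless leaves reach a reproducible fourfold or so, do the series in maize protoplasts. Ten 25 bp block substitutions would cover the region while preserving spacing, making them easier to interpret than truncations.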